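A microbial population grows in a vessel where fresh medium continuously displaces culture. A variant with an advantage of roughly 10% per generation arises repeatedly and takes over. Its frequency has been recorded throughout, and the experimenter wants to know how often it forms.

While rare, a variant forming at rate μ with advantage s has frequency p ≈ (μ/s)[exp(st) − 1] at generation t. Steepness therefore determines s, and timing determines μ. Wright–Fisher models mistime chemostat sweeps, so here they fit well and recover s while inflating μ roughly three- to fivefold.

Instead, fit stochastic chemostat simulations that run from inoculation and include nutrient-dependent division, washout and mutation. Alternatively, fit Wright–Fisher to such simulations with known μ, and divide your estimate by the fitted-to-true ratio. Measure that ratio yourself, because its generality is uncertain.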